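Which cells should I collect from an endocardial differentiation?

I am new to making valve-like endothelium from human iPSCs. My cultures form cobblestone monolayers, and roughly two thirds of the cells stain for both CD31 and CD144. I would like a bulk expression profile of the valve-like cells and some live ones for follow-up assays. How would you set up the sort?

Add LEPR and CLDN5 to your panel. Your current markers establish that a cell is endothelial, but even protocols billed as valve-specific yield some vascular endothelium. Pooling everything raises vascular transcripts and waters down endocardial ones.

Select viable single cells, then CD144+ events, and display LEPR against CLDN5. Draw the quadrants from fluorescence-minus-one tubes. The LEPR+ CLDN5− quadrant is your endocardial sample, including valve cells. Anything CLDN5+ goes into a second tube as a vascular reference. Should LEPR staining be too dim, take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.

You will see NPR3 recommended for endocardium. It labels the chamber lining and is missing from valve endothelium, so it would throw away the cells you want.

When ordering antibodies, look for extracellular epitopes, and run unfixed vascular cells as a CLDN5 positive control.

Purity has not been established transcriptome-wide, so test your fractions by qPCR. Expect CDH5 in both, more TMEM108 in the endocardial tube and more PREX2 in the vascular tube. Your product will remain fetal-like and may include chamber cells.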